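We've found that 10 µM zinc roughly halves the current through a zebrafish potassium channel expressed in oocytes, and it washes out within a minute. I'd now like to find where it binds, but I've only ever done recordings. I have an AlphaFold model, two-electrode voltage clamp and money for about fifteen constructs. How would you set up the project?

I'd make single alanine mutants of outward-facing candidates and screen them by voltage clamp. Fast washout suggests an extracellular site, and micromolar potency makes histidines the best first bet.

Start with a wild-type curve from 0.1 to 300 µM, then repeat it at pH 6.5. Weaker inhibition in acid supports histidine involvement. Check the conductance-voltage relation too, since a shift points towards the voltage sensor, if your channel has one.

In the model, look for His, Cys, Asp and Glu side chains within about 7 Å of each other. Use the assembled channel, because sites can span subunits, and keep candidates in poorly predicted loops. Spend about eight constructs on these, saving the rest for neighbours of hits and a double mutant. Avoid lysine substitutions, which can repel zinc without replacing a ligand.

Screen at 10 and 100 µM in five or six oocytes each, alongside wild type. Give hits full curves in at least two batches, and check that their gating is normal. Clustered shifts of tenfold or more are persuasive, whereas twofold could easily be indirect. If nothing shifts, use the remaining constructs for loop swaps with an insensitive relative.

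Dilute zinc fresh into ND96 without phosphate or albumin, both of which lower free zinc.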